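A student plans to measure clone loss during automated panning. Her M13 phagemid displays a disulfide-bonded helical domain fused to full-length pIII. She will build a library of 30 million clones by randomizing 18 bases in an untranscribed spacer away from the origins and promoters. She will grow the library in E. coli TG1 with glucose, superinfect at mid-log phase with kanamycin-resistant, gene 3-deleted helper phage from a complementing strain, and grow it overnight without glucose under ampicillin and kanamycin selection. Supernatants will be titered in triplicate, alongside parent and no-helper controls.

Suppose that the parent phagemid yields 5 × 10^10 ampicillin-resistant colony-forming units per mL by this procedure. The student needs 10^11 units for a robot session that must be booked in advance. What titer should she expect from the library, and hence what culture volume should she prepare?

Libraries often yield less phage than their parent, so it is tempting to discount the titer. The usual reason is that their members encode different proteins, some of which fold badly, are exported poorly or harm the host. That could matter greatly with a helper lacking gene 3, because the fusion must supply all the pIII needed to release infectious particles.

Here, however, the 18 randomized bases lie in an untranscribed spacer. Every clone makes the same fusion from the same promoter, and has the same length and origins. An occasional sequence might create a promoter or otherwise disturb the plasmid, but rare clones will hardly shift the average of 30 million.

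Could the disulfide bonds limit production? They could, but any such cost is already included in the parent's titer. Likewise, full-length pIII can make cells resist superinfection, but glucose represses its expression until the helper has entered, and the parent went through those same steps. Neither gives us a reason to lower the estimate. We can be quite confident of about 5 × 10^10 units per mL, within ordinary variation between preparations.

Dividing 10^11 by that titer gives 2 mL, which would contain about 3,300 infectious particles per clone on average. This volume leaves nothing for titering or for a slightly poor culture, however, and the clones must also pass through a smaller population, namely the cells that receive helper. At roughly 3 × 10^8 cells per mL, a 2 mL culture holds only 20 cells per clone at superinfection. With uneven clone abundance and incomplete infection, some clones risk disappearing before the robot ever sees them. A 10 mL culture raises that figure to about 100 at almost no cost, provided that the inoculum itself represents the library well.

She should therefore expect the parent's titer, book the session and prepare about 10 mL. That should yield around 5 × 10^11 units, of which the robot will need about 2 mL, with the exact amount set by her planned titers.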